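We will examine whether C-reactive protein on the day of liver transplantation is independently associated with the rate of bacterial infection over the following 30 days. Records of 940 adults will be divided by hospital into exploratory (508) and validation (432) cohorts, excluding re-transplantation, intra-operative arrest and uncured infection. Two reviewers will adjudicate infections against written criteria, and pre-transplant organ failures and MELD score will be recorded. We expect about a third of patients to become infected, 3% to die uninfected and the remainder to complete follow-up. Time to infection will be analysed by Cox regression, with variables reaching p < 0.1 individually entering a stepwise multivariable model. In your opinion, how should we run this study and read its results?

Cox regression compares each patient who becomes infected with those still alive and uninfected at that time. Censoring deaths therefore gives a cause-specific hazard ratio, which describes how CRP relates to the infection rate among patients still at risk.

Death does prevent later infection, so it is worth asking whether this competing event matters here. It would if deaths were common and the aim were to predict absolute risk. However, your question concerns the rate, and you expect only about 28 uninfected deaths against roughly 310 infections. A Fine–Gray model should give much the same answer. Censor at death, report those counts and keep the Cox analysis.

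Start the clock at transplantation, use preoperative CRP, and keep adjudicators blind to it. Model CRP continuously, for example per doubling. Roughly 170 exploratory events will support about 15 parameters. Retain MELD and organ failures regardless of stepwise selection, since independence from illness severity is the claim being tested, and check proportional hazards. Then fit the same variables, with the same coding, in the validation hospitals, which should provide about 145 events.

Report adjusted hazard ratios and 95% confidence intervals for both cohorts. A similar elevation in each, with intervals excluding one, would support an independent association between CRP and 30-day bacterial infection. If the association disappears on adjustment, CRP is mainly reflecting how ill patients already were.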